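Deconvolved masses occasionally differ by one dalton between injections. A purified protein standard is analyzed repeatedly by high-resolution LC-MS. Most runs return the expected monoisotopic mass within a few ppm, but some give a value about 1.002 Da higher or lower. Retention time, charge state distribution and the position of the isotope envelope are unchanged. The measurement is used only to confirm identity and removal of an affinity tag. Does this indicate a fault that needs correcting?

No, this is almost certainly the familiar off-by-one error in deconvolution, and nothing needs correcting for your purpose. The monoisotopic peak of a protein is usually too weak to see, so the software infers its position by fitting a model envelope to the observed isotopes. Small fluctuations in peak heights can tip that fit by one isotope spacing, which is about 1.002 Da.

The unchanged envelope position is the deciding evidence. A real modification would move the envelope, with deamidation, for example, adding 0.984 Da and often changing retention. Calibration drift would not produce discrete steps in both directions.

Tag removal typically changes the mass by hundreds to thousands of daltons, and even one leftover glycine adds 57 Da, so your conclusion is safe. I would write the acceptance criterion as the expected monoisotopic mass within your usual tolerance, say 10 ppm, allowing an offset of one isotope spacing either way. Alternatively, report the average mass and compare it with the theoretical average, which is often more convenient for larger proteins.

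If you want fewer such results, average more scans across the chromatographic peak and deconvolve several strong, clean charge states. Should you ever need to establish a real one-dalton difference, overlay the raw isotope peaks on a pattern simulated from the protein's actual elemental formula. For identity and tag removal, you can accept these runs as they stand.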